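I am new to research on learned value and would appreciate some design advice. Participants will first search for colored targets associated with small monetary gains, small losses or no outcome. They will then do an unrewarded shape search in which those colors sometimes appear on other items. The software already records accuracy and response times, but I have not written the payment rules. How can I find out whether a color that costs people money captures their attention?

Make successful search for that color costly. Its expected payoff when correct, minus its payoff when missed, must be negative. Encouraging effort with a bigger penalty for misses reverses that sign and reinforces attention.

Set all mistakes and timeouts to zero. For correct responses, give the loss color an 80% chance of −10¢ and a 20% chance of +10¢, swap those chances for gain, and leave neutral unpaid. Provide a starting balance, counterbalance colors, and keep the rules unexplained. Expect responding to hold up with a modest accuracy dip, which you should confirm while piloting.

Compensate for that dip by always showing the color answered correctly least often, with random tie-breaking.

In the shape search, include all three colors and a condition with none. Check gain against trained neutral and against loss, then quantify loss versus neutral with a Bayes factor.

End by asking what caused wins and losses. Loss capture concentrated among those who mention color suggests intentional withholding, so test that interaction. Restrict your conclusions to small monetary losses, since colors paired with shock can capture attention.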